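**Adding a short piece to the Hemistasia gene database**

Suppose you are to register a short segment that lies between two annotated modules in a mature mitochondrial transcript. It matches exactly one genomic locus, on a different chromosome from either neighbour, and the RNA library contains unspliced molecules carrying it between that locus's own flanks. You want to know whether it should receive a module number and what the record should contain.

1. Review the evidence for the segment's source. Short segments are troublesome when they have no convincing genomic match. Some then fit a neighbour's flank once A-to-I and C-to-U changes are allowed, and are probably its edited end. This segment has a unique locus and its own precursor, so its source is known and no flank extension or shuffled control is needed.
2. Record the chromosome, strand and coordinates from the ordinary alignment, so that another curator can recover the same sequence.
3. Attach the identifiers of the precursor reads. A short match alone can be accidental, and these reads document that the locus is transcribed with its own flanks.
4. Describe both junctions from the mature transcript. List any appended uridines separately, because they have no genomic coordinates.
5. Keep the neighbours' boundaries where they are, because absorbing the segment into either would erase a real module.
6. Give the segment its own number in transcript order, and register it as a separate module.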